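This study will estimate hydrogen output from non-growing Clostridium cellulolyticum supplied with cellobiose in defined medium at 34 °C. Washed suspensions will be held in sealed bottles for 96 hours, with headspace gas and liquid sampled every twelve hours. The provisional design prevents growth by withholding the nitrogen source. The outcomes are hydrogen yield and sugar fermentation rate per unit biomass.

The arrest method will be settled before the main run. In Clostridium thermocellum on 5 g/L cellobiose at 55 °C, nitrogen omission halts fermentation after about a day and strands roughly half the sugar. A similar response here would make starvation look like low capacity. Sulfur limitation arrests that species while fermentation continues, but is only a candidate for ours.

One culture will be washed free of nitrogen and sulfur sources and divided. One portion will lack nitrogen. The other will retain nitrogen, with no sulfate or sulfide and 0.01 g/L cysteine. Both will be thoroughly deoxygenated and given excess cellobiose. We will aim for similar plateau ODs and count time from each plateau.

All rates and yields will use fermented cellobiose, defined as moles consumed less half the moles of glucose released. Rates per biomass will be tabulated by twelve-hour interval, and no mechanism will be inferred from them.

We will retain nitrogen omission if activity persists throughout, and adopt sulfur limitation if only the nitrogen-free portion stalls. If both fade with sugar present, we will shorten the assay.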